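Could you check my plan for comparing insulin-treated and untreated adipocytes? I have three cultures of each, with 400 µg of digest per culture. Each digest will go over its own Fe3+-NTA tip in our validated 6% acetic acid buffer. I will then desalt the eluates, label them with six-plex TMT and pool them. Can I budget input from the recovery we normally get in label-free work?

Yes, use your established recovery figure and keep your buffer. That estimate becomes unreliable when peptides are tagged before enrichment, because TMT-labeled phosphopeptides can pass through Fe3+-NTA without being retained. You are labeling the eluates, so the resin will meet only unlabeled peptides, with neither tags nor leftover labeling reagents present. This is the same enrichment you have already validated. Load all six tips identically, allow for your normal desalting losses, and then label and pool as planned.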